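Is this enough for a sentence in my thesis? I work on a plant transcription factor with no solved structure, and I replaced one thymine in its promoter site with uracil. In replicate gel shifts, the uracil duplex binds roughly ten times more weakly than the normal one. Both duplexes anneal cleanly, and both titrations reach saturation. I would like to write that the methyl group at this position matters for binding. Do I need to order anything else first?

You can write that sentence with the data you have.

The uracil test needs backing up when it shows little or no change and someone wants to dismiss the methyl. A complex may adjust to the missing group and win back the energy, leaving a real preference invisible. That is when you would compare cytosine with 5-methylcytosine and run footprints with and without protein.

Your uracil duplex binds about ten times more weakly, so the effect is in plain view. Even if some adjustment had softened the loss, your conclusion that the methyl matters would stand.

Go ahead with the standard calculation, ΔΔG = RT ln[Kd(U)/Kd(T)]. At 25 °C, RT is 0.59 kcal/mol, so a tenfold ratio corresponds to about 1.4 kcal/mol. Give both dissociation constants with their replicate errors, and describe that energy as the net cost of removing the methyl. Keep your proposed wording, too. Methyl groups also influence DNA shape, so saying that the protein physically touches this one would go beyond your measurement.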